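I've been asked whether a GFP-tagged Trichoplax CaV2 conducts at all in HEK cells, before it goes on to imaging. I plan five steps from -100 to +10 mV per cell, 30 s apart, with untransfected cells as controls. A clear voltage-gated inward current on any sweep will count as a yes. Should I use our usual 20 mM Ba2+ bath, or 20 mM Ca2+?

Several trials on the same cell make me pause. Whenever testing wears a response down, late trials can't be compared fairly with early ones. This channel's Ba2+ currents have just that unexplained habit, even with minute-long rests, which is why a current-voltage curve needs 50 ms at -200 mV ahead of each step.

For that to mislead me, though, my answer would have to depend on the later amplitudes. One clear sweep is enough here, and a small fifth response can't erase the first. The current may well decline, and the score will be the same.

What I need is an easily seen signal, and Ba2+ gives the larger current. I'll use the usual bath, run the five plain steps, and report yes or no against the untransfected cells.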